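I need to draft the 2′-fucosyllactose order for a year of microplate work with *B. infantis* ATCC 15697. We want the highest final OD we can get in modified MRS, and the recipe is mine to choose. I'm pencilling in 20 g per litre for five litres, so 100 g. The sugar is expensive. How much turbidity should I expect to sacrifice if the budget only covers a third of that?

I may well gain turbidity. My estimate assumes that more sugar means more OD, yet this strain in modified MRS peaks at 4–8 g/L. Going from 20 to 6 g/L can nearly double final OD, and five litres would then need only 30 g.

That pattern is known with BASF sugar in medium without acetate or Tween 80, so I'll confirm it with our materials. I'll run 2, 4, 6, 8, 10, 15, 18 and 20 g/L for 72 hours, resuspend and read. Then I'll order five litres' worth at the best concentration.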